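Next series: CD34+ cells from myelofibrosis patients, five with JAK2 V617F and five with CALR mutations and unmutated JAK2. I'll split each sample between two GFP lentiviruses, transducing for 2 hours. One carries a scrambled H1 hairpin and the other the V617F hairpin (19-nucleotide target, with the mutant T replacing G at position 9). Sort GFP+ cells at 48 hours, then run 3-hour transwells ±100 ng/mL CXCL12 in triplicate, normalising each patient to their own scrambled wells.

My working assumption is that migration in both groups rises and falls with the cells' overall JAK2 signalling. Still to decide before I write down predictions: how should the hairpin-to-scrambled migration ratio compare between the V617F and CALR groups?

The obvious prediction is a ratio below 1 in the V617F group and near 1 in the CALR group, which has no mutant JAK2 transcript to silence.

This would fail if the hairpin also silenced wild-type JAK2. Mutant CALR signals through MPL and normal JAK2, so migration would then fall in both groups. The alleles differ by only one base, but its position and identity are favourable. Target position 9 of 19 lies opposite roughly guide position 11, at the site where Argonaute cuts. On the wild-type transcript, the guide's A faces a G there, a bulky purine-purine mismatch that strongly impairs cleavage. A shift of a base or two in hairpin processing would still leave it central. Any residual wild-type knockdown should be small beside that of the fully matched mutant.

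The first reading holds. I predict reduced CXCL12-directed migration in V617F samples, by an amount depending on knockdown and each patient's allele burden, and little change in CALR samples. The ratio should be lower in the V617F group.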